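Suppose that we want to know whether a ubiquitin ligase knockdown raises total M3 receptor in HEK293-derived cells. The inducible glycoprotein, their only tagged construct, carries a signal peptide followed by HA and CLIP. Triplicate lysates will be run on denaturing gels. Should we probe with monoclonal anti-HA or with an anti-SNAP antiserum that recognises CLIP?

The usual worry is that the antiserum also binds SNAP-tagged proteins, but these cells contain none. More important is that the total spans differently processed molecules, and an assay responsive to only some will undercount. Scoring RNA–DNA hybrids by enzymatic digestion fails in this way when some resist, probably because of a stable neighbouring fold.

Here the resistant population is mature receptor. For unknown reasons, anti-HA can miss this predominant, N-glycosylated form even after denaturation. A knockdown that spared mature receptor from degradation could therefore appear to do nothing.

Choose the antiserum. Include parental cells and a culture exposed to about 6 µM tunicamycin throughout induction, which should replace the mature band near 110 kDa with a faster one. Sum the background-subtracted mature and immature bands, divide by the loading signal, and compare that value between knockdown and control.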